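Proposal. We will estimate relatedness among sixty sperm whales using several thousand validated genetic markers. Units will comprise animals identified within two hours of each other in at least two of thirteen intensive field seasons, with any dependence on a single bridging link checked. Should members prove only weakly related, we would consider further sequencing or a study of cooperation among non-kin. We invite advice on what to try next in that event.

Review. Weak relatedness often prompts doubts about genetic resolution, but thousands of validated markers should be ample to recognise close kin.

I would look first at how the categories are made. Each season can contribute new ties, while no amount of later separation cancels an old one. Any grouping assembled like this tends to become more inclusive as observation continues, and an average taken within it may describe a mixture of distinct groups.

Two whale units drifting together can satisfy the proposed criterion years before they become inseparable. Two matrilines that are frequently apart can satisfy it too. Both can have numerous cross-links and survive the bridging check. If kinship across the sets is low, their combination pulls down the unit mean, and the applicants could end up explaining cooperation among non-kin with an artefact of pooling.

The next step should be a year-by-year analysis, ideally completed before the list is fixed. Ignoring genotypes, calculate half-weight indices with daily sampling, counting whales as associated when they share a coordinated cluster within about 40 metres. Divide each well-observed year's network by eigenvector-based modularity, taking values above roughly 0.3 as suggestive. Then count the days that subsets spend together and apart. A lasting rise to near-constant company calls for keeping the original units and recording the merger's timing, while fluctuation calls for one unit with labelled modules. As the distinction has no validated threshold, report the kinship tests with subsets both combined and separate.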